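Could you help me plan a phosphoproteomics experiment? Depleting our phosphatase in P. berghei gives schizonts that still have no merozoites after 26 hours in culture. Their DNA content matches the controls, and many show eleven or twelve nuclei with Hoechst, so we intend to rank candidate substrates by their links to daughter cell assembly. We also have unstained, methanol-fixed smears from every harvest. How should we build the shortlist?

Establish the arrest first, because your ranking could discard substrates needed for nuclear division. Those twelve spots may be segregated chromosome sets inside roughly half as many undivided nuclei.

1. Stain the matching smears with Giemsa and count nuclear bodies.
2. Record your existing counts separately as Hoechst foci.
3. For each stain, compare how often depleted and control schizonts exceed ten.
4. If mainly the Giemsa count collapses, keep nuclear division candidates on the shortlist.
5. Image the envelope before excluding either process, since this comparison is thinly validated and Giemsa can undercount crowded nuclei.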